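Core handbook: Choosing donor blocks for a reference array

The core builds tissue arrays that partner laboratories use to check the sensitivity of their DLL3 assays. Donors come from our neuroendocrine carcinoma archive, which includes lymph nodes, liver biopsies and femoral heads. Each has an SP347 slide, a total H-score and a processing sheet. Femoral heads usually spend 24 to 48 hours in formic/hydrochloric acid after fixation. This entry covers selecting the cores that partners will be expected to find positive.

1. Read the decalcifier composition and exposure time first. Prolonged strong acid can weaken real staining and also create membranous staining in negative cells.
2. Review each slide, recording cytoplasm and membrane separately. Genuine expression is typically granular and cytoplasmic, and an H-score hides that distinction.
3. Withhold every membranous-only block exposed to prolonged strong acid, however high its score. Label it "indeterminate, possible decalcification artefact". A false reference positive could make a partner's accurate assay appear insensitive.
4. Keep those blocks out of the negative row too, because acid may have destroyed true signal.
5. Seek undecalcified or validated, gently decalcified tumour from the same lesion, and core that instead. Recutting cannot reverse the damage.
6. Accept routinely processed donors with granular cytoplasmic staining, including those with accompanying membrane staining. The artefact gives no reason to reject them.

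This precaution rests on limited cell-line evidence with SP347. To check our process, run replicate negative, low and higher expressers through it beside formalin-only material. The negative reveals false staining.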